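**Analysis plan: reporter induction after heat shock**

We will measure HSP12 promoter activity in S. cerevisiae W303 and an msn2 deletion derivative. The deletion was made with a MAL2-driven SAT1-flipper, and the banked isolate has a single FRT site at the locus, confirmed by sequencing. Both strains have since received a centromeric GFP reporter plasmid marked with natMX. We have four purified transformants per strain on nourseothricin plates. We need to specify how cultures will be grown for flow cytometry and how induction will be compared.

Grow both strains in ordinary nourseothricin broth and compare their induction ratios. Resistance in these cells comes from natMX on the plasmid, and continued selection helps maintain the reporter.

The strain's construction history does not alter this choice. S. cerevisiae grows poorly in selective liquid while it carries an integrated SAT1-flipper with the Candida albicans MAL2 promoter, probably because leaky FLP expression removes the marker. At that stage, cells belong on YPD agar with 10 or 75 µg/mL nourseothricin. Our isolate retains only an FRT site, so FLP and its promoter are gone and plate propagation is unnecessary.

The work will proceed as follows.

1. Inoculate each transformant into YPD with 100 µg/mL nourseothricin and shake overnight at 25 °C. Confirm that plasmid-free cells of each strain fail to grow in the same medium.
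2. Dilute to an OD600 of 0.1 in fresh selective broth and grow to about 0.5. Grow plasmid-free controls in plain YPD to measure autofluorescence.
3. Split every culture, keeping half at 25 °C and moving half to 37 °C for one hour.
4. Acquire all samples with the same cytometer settings, handling time and single-cell gate.
5. Subtract the matching control's median fluorescence from each sample's median. Calculate induction as the corrected heated value divided by the corrected unheated value. If unheated signals are too near background for stable ratios, use heated minus unheated values for both strains.
6. Compare log2 induction ratios, or the differences if used, between strains with Welch's t-test, and report the effect with its 95% confidence interval. Each transformant counts as one replicate.

A culture that fails to grow will prompt the normal checks of inoculum, medium and plasmid presence. Any exclusion will be recorded before the fluorescence data are examined.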